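A tissue engineer would naturally assume that a mineralized gel, implanted under a mouse's skin, will gain mineral with time. Without a bone-inducing factor, it can lose it within weeks, possibly because the growth factors it carries act only briefly. A late scan finds nothing.

Someone screening for factors that differentiate stem cells might also expect patience to pay. But strongly responding cells are outgrown by their neighbours, and after several days the best hits have dwindled. Both researchers had a contrast to measure, and time removed it.

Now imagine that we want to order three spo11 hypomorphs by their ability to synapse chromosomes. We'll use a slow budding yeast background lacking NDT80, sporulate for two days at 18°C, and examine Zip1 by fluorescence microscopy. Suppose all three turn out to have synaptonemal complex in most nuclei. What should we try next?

Before you book a better microscope, ask what happened during those two days. Our arrest corresponds to the weeks under the skin, although here the contrast disappears because the mutants improve. Their weak Spo11 probably goes on making breaks. Even severe alleles can reach widespread synapsis this way, while certain others hardly benefit, so we could wrongly call all three mild, or misorder them.

An earlier look helps our colleagues, but we should also remove the block that supplies the time. Restore NDT80, keep the temperature, and sample around 30 hours to find each strain's peak of prophase nuclei and synapsis. Pick at least 100 nuclei by their Red1 staining, then ask how many have two or more Zip1 lines. Any differences concealed by arrest should now emerge.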